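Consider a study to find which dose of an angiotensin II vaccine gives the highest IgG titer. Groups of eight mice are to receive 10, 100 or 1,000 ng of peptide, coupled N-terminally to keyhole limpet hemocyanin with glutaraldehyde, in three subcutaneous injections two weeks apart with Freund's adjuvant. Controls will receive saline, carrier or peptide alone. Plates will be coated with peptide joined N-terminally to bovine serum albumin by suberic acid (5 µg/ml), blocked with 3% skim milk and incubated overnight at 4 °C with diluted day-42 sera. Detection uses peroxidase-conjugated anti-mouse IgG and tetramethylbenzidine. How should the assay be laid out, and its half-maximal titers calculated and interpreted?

Let's follow the peptide. In the mouse, it sits in an adjuvant depot, tethered by its N-terminus with its C-terminus exposed. B cells see it alongside hemocyanin and glutaraldehyde adducts, so we get antibodies to all three. Could the unwanted ones inflate our titer? On the plate, both carrier and linker have changed while the peptide keeps its orientation, so the peptide is essentially the only shared feature. Carrier-only sera will show any residual binding by anti-hemocyanin antibodies.

Next, the coated peptide spends a night in serum, which contains peptidases that quickly destroy free angiotensin II. To distort titers, they would have to trim much of the coating. But the tether blocks aminopeptidases, the plate is cold, and near the curve's midpoint we probably have serum diluted hundreds to thousands of times, so C-terminal trimming should be slight. The mouse's own angiotensin II is likewise far too dilute there to compete. We can expect the antibodies to meet an intact target.

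We can therefore run the assay as planned. We take each mouse separately through duplicate dilutions, say eight fourfold steps from 1:100, spreading groups across plates. Each plate gets serum-free blanks and a pooled positive reference, and we include some albumin-only wells and all three control groups. After a fixed development time, we stop with acid, read at 450 nm and subtract blanks. We fit a four-parameter logistic curve against log dilution and take the reciprocal dilution giving half the maximal signal. Weak sera that never plateau need the shared reference maximum, and those below half-maximum at 1:100 are reported as under 100, as we expect for controls. We then compare log titers and report geometric means with confidence intervals. The highest identifies the best tested dose for day-42 IgG, unless doses are indistinguishable. That titer reflects antibody amount and avidity, and does not itself establish neutralisation.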